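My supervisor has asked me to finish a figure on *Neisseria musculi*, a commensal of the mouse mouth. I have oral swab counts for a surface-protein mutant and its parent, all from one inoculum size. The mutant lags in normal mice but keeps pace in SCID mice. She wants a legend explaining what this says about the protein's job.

Burdens can converge in a permissive host even when one strain colonizes much less efficiently, possibly because both run out of room. I therefore cannot call this protein a defense against adaptive immunity yet.

I will request another SCID comparison with our original inoculum beside tenfold and hundredfold dilutions. The precedent is thin and from another organism, so this is my check. If the mutant reproducibly falls behind while the parent still establishes reliably, the protein matters even without adaptive responses. Meanwhile, my legend will say only that no difference was detected at the dose used.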